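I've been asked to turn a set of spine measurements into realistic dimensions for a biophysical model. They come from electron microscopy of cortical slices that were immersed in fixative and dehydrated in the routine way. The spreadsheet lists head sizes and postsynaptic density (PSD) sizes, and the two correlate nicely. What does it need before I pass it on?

Being correlated doesn't mean they shrink together. This preparation can leave heads much smaller than high-pressure freezing would, with PSDs unchanged. Raw volumes would then exaggerate calcium transients, while scaling everything would exaggerate synaptic conductances. I'll therefore start with head diameter ×1.22, head volume ×1.81 and PSDs ×1.

The evidence is mixed across labs, so I need my own check. I'll request fixed and high-pressure-frozen tissue from the same animals, fit the multiplier that aligns the head area distributions, and use its square root for diameters. PSD lengths get a separate comparison.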